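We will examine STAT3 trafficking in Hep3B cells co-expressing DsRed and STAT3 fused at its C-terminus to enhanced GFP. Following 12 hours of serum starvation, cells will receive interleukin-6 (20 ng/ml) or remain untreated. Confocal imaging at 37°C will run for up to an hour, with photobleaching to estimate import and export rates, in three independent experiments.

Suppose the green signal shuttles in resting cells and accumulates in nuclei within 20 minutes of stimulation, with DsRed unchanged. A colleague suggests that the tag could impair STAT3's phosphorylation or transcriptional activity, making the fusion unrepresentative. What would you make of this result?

The result supports STAT3 shuttling at rest and accumulating in the nucleus in response to interleukin-6. A tag that seriously impaired phosphorylation should blunt that response, since cytokine-driven accumulation depends on Tyr705 phosphorylation and dimerisation. Accumulation within 20 minutes is the timing expected of native STAT3, so the fusion is evidently being activated. Unchanged DsRed and the untreated cells argue against a general redistribution of protein or an imaging artefact. GFP does adjoin the transactivation domain and could weaken transcription, but the experiment measures movement, which does not require target genes to be switched on. The fusion is a suitable trafficking reporter, and the photobleaching measurements can proceed as planned.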